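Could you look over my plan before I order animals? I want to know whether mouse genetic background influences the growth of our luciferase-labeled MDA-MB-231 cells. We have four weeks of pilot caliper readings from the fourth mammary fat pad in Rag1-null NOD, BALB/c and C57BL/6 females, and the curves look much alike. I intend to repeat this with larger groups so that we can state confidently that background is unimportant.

Put the extra animals toward a second site. With this line, the fat pad can hide strain differences that appear subcutaneously, and larger fat pad groups cannot tell you about the flank. Randomize females within each strain to flank or fat pad, matching age, cell preparation and dose. Model log volume against strain, site, time and their interactions, with mouse as a random effect. Test strain by site directly, and report strain ratios with confidence intervals for each site. Keep both, since the flank can miss other host effects, and treat any null as specific to its site.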